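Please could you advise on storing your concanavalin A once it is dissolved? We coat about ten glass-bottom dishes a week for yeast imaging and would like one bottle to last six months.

Freeze it in single-use aliquots at −20°C, where it should comfortably last six months for coating. Use a freezer without automatic defrosting, or −80°C, because repeated thawing reduces its activity.

I would dissolve it at 2 mg/mL in sterile water, mixing gently to avoid foam. Slight haze is normal, and you can spin out any clumps. At 100 µL per dish, you need 1 mL a week, or about 52 mg over six months, so a 100 mg bottle is ample. Make thirty aliquots of 1.1 mL and keep the remaining powder dry, at the temperature on the label, as a reserve. Thaw one tube each week, keep it at 4°C and discard what is left at the end of the week.

To coat a dish, spread the solution over the glass, leave it for 10 to 30 minutes, rinse with water and air-dry. Let the cells settle for ten minutes before gently washing off loose ones. Apply them in synthetic medium, as they stick poorly in YPD.

If adhesion is weak even with a new aliquot, add calcium chloride and manganese chloride to about 1 mM each, since the lectin needs bound metal ions to recognise sugars. Avoid phosphate buffer for that solution, as they can precipitate.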